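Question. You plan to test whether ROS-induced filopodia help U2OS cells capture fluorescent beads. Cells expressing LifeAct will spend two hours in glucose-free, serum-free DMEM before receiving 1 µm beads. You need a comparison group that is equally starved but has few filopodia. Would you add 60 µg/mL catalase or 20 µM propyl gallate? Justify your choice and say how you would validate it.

Model answer. Both options suppress a reactive molecule by chemically changing it, so their products matter. Such a treatment silences a pathway only if what it leaves behind is inactive.

Catalase leaves water and oxygen. Propyl gallate probably acts like superoxide dismutase, turning poorly permeant superoxide outside the cells into H₂O₂, the signal for these filopodia. The supposedly depleted group would then have the most protrusions, and undiminished capture could be misread as showing that filopodia are irrelevant.

Choose catalase, since it strongly inhibits this starvation response, whereas 20 µM propyl gallate enhances it. Include it throughout starvation, with heat-inactivated enzyme as a control, and count filopodia before adding beads. Validate the signal by giving fed cells 0.2 mM H₂O₂ for two hours, which should induce filopodia. If propyl gallate is also run, confirm that catalase abolishes its extra filopodia.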